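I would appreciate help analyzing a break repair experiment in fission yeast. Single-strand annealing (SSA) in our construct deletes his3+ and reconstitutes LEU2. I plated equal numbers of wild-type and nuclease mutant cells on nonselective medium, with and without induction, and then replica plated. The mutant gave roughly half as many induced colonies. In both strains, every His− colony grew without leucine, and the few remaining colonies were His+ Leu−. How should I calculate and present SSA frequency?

You can use your counts as they stand. The class that calls for caution in this assay is His− Leu−, since it can conceal cells that completed SSA but did not grow on the selective replica. Such colonies need sequencing before they are assigned a pathway. All your His− colonies are Leu+, so you have none to reassign.

For each culture, divide His− Leu+ colonies by all colonies on the nonselective plate. Do the same for the uninduced sample and correct for that background. Label the result as SSA among survivors. List the His+ Leu− colonies separately as having retained the marker, since plates cannot tell an uncut reporter from one that was rejoined.

Next, calculate survival by dividing induced colonies by uninduced colonies for each strain. Show the two measures in adjacent panels, with a point for each independent culture. If the uninduced counts and the SSA shares are similar between strains, report that the mutant survives induction about half as well and that its survivors still mainly use SSA.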